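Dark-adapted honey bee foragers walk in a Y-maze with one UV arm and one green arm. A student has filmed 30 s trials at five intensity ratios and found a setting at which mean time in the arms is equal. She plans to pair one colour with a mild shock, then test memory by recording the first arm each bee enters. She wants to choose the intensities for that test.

Every second spent in an arm requires that a bee both entered it and has not yet left. Ignoring switching, mean time is therefore t = p × d, where p is the fraction entering and d their mean stay.

Setting tUV = tG, with pUV + pG = 1, gives pUV = dG/(dUV + dG). The light with longer stays must get fewer entries. UV tends to hold confined bees longer, so expect a time match to dim it until only about a third enter it first. Untrained bees could then appear to have learned to avoid UV. This explanation is unproven and the size may vary between mazes, so she should check her own films.

She should rescore them for first entry, fit the UV fraction against log intensity ratio, and take the 0.5 point. Fresh bees must then give a confidence interval within a preset margin. She should also plot each arm's occupancy every second, since UV will probably now collect more time. Trained bees should be compared with controls given identical light exposure.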